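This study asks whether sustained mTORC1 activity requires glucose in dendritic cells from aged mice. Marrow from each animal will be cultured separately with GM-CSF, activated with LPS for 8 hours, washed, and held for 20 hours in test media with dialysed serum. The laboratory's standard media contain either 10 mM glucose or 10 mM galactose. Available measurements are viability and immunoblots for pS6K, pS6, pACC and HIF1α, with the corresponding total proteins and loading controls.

**Primary comparison.** We will add arms containing 2, 0.5 and 0 mM glucose without a replacement sugar. For each mouse, the ratio of pS6K to total S6K in these arms will be divided by its value at 10 mM glucose. Cells given 20 nM rapamycin will define the floor, and pS6 will provide confirmation.

**Rationale.** The two standard media cannot settle the question. Galactose ends the nitric oxide production that blocks respiration in activated dendritic cells. The resulting ATP supply keeps AMPK inactive and mTORC1 active despite the absence of glucose.

**Decision rule.** We will conclude that mTORC1 requires glucose if its readouts decline along the titration in viable cultures. A concurrent increase in pACC will support energy stress as the explanation.

**Secondary comparison.** Galactose will be analysed as restricted glycolysis with energy preserved. Unchanged pS6K there will not count against glucose dependence. HIF1α loss will not count as mTORC1 inhibition, since HIF1α has a separate glucose requirement.

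**Scope.** These expectations come from qualitative blots in one culture system, so we will use pACC to check that aged cells also compensate.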